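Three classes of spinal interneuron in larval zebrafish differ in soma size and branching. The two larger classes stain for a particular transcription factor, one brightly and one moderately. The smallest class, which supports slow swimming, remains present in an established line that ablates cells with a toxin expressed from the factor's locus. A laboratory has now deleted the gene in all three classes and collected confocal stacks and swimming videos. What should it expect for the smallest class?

Ablation data arise when a continuous quantity meets a threshold. Let E be the activity of the locus and K the activity needed to kill. Survival establishes only E < K, whereas dismissing the knockout assumes E = 0. Cells between those values can survive and still use the factor.

E must therefore be measured. Estimate it by fluorescent in situ hybridization as mean cell intensity minus background, checking specificity in mutants.

Now suppose arbor size S(E) rises with expression across the classes. Deletion changes it by S(0) − S(E), which should be negative when E is positive. The smallest normal arbor is no lower bound, since its cell has never been at zero.

So, if transcript is present, predict even smaller arbors and poorer slow swimming. Compare the same spinal segments, verify class markers, count the neurons, and quantify bout regularity even if every larva swims.

This reasoning has support from just one mouse factor, and sublethal toxin expression is inferred. Check the direction and estimate its size in a pilot clutch.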